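A hasty reader of a viability count would pass a crowded, blackened culture of mouse melanoma cells as fit for injection. Yet such cells form smaller or fewer tumours, probably because they have shifted toward a more mature state.

Purified rat insulin-producing cells also mislead. Within a week in serum-free culture they can stop responding to steroids that would earlier have made them divide, although they remain alive. Nobody knows why. In both cases, cells pass inspection while their past alters their performance.

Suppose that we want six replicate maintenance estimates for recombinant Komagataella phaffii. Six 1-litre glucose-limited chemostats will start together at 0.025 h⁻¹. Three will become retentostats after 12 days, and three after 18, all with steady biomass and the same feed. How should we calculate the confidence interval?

Steady biomass, like viability, certifies the present condition without showing what a wait has done. The later cultures correspond to the overgrown or ageing cells. In this yeast, limited evidence points to nearly doubled maintenance and poorer survival after the longer wait, so pooling would inflate both mean and interval.

Chemostat duration can change adaptation to near-zero growth, for unknown reasons, and there is no established warning like the black colour. Control it by the calendar. Start the second trio six days later and switch all six at about seven volume changes, with steady state confirmed. Fit each run, allowing for death, and calculate the interval from those six estimates. If durations must differ, report two groups.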